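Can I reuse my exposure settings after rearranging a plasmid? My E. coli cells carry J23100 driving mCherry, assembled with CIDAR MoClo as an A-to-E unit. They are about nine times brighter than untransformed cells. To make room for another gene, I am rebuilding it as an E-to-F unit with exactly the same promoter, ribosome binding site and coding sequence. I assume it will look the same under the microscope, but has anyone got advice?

Expect it to be roughly ten times weaker, leaving you below twice background. RNA polymerase contacts the four-base scar just upstream of this short promoter, and E suits J23100 much less well than A. Keep mCherry behind A if you can. Otherwise, insert 36 random bases between E and the promoter, screen a couple of 96-well plates, and retest and sequence clones that match your present brightness. Screen behind the worst junction if you will use several. Don't just paste in a supposedly inert spacer, because those change expression unpredictably too.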